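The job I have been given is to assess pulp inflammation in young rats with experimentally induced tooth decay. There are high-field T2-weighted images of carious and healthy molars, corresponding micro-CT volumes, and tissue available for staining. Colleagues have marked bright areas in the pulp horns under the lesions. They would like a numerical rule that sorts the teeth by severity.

Every mark sits in a horn, which is exactly where sound rat molars are bright too. A rule based on those marks would flag almost all our healthy teeth. Raising the intensity cutoff will not rescue it, because worsening inflammation enlarges the bright territory without measurably lifting its peak.

My number should therefore describe spread. After grouping lesions on micro-CT as middle-third, inner-third or exposed, I will normalize pulp signal to the deep masseter in each slice, checking the muscle's stability with T2 maps. I will then divide the coronal pulp voxels above a threshold by all coronal pulp voxels. Sound teeth of matching age will set both the threshold and the normal range.

Exposed teeth need a separate look for focal darkness, since severe inflammation could otherwise earn a low score.

This fraction is unvalidated. I must confirm that unused sound teeth stay negative and that CD43- and CD68-positive cells track the widened bright areas and dark zones. Where only the horn is bright, staining has to decide whether early pulpitis is present.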